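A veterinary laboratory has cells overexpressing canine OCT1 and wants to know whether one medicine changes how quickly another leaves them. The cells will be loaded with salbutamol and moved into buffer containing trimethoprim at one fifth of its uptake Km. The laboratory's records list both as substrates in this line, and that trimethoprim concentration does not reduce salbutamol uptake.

**1. Can the laboratory assume that release will barely change?**

No. External occupancy is only 0.2/1.2, or 17%, but both that figure and the uptake result concern entry. A second OCT1 substrate can hinder exit under such conditions, approximately doubling what remains after two minutes. Support for that size is limited, and this canine pair could also show acceleration or no interaction.

**2. How could so little drug matter?**

It may concentrate in the cytoplasm and interfere from there, though the site is unconfirmed. Multiply influx by time and divide by cell water. A hypothetical 120 pmol/min/mg entering 6 µL/mg gives up to 40 µM in two minutes.

**3. Which experiment settles the matter?**

Load salbutamol for an hour, wash twice, and add trimethoprim or plain buffer. Assay both drugs in the cells at 0, 0.5, 2, 5 and 10 minutes. Divide treated salbutamol content by control content. A ratio reproducibly above one, absent from empty-vector cells, supports inhibition of OCT1-mediated efflux.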